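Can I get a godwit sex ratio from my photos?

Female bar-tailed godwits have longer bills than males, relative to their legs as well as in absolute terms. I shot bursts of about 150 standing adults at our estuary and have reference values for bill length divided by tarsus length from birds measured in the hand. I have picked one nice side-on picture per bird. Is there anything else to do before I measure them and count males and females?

Go back to the bursts first. A bird can look side-on while its bill points somewhat toward or away from you. Projected length is true length multiplied by cos(angle), so a 100 mm bill turned 25 degrees measures like a 91 mm bill. An upright leg loses nothing when the head turns, so the ratio falls and some females get counted as males.

Flip through all the frames of each bird, however nice your chosen picture is. Watch the bill lengthen and shorten as the head swings, and measure where it is closest to perpendicular to your sightline, with the tarsus also square to the camera.

I cannot tell you how many godwits will switch category. To find out, score a random subset using both your original pick and the best frame. For each original category, report the fraction that switch and the average signed change in ratio, with a bootstrap interval.

Where you have just one picture, leave borderline birds unsexed and state that females are probably undercounted. Better views will not remove any real overlap between the sexes.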